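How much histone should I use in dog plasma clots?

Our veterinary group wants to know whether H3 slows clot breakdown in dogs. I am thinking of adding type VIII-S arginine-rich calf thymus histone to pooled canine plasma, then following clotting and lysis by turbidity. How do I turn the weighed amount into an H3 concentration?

Best answer: The tempting move is to divide mg/L by 15.3, but that counts everything as H3. Tryptic LC-MS/MS puts H4 and H2 variants in the majority in VIII-S, with H3 a small component. If those proteins affect lysis in dog plasma, you would be crediting the wrong histone, and turbidity would not reveal the mistake.

Check your bottle against core histone standards by 15% SDS-PAGE, with an H3 immunoblot for overlapping bands and LC-MS/MS for identities. For a mixed lot, start with mg/L of "mixed core histones." Run recombinant H3 beside it before claiming anything about H3.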